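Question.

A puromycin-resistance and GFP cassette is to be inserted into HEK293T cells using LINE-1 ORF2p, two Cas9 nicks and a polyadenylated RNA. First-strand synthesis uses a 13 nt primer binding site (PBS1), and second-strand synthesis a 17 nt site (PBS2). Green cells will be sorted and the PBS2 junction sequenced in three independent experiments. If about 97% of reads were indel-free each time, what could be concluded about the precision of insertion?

Model answer. One end of the product is being used to vouch for the other, although they arise in separate priming events. If an enzyme has a preferred starting sequence available during one event, and is undemanding about primer pairing, errors can collect at that end alone. Repeating the measurement at the other end will never reveal them.

The first strand is made on an RNA with a poly(A) tail, which ORF2p binds preferentially. Junction sequences suggest that the genomic flap can prime there instead of at PBS1. Since the cassette is still expressed, neither fluorescence nor drug resistance excludes such alleles. Calling the insertions 97% precise could therefore overstate their accuracy about twofold.

Only the PBS2 junction could be called accurate. A score above 95% there is compatible with about 50% at a 13 nt PBS1. That junction needs its own amplicon, with all quality-passing reads in the denominator, and its commonest faulty alleles should be compared with the whole RNA. If they mostly contain the segment between PBS1 and the tail, rebuild with sites near 30 nt. On limited evidence, this gives about 80% clean reads at similar efficiency, while 50 nt reduces insertion. Recheck both junctions afterwards.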